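Totals read low whenever a detector responds to only some forms of its target. Antithrombin, for instance, is used to detect 3-O-sulfate groups on cell-surface sugar chains, but binds only particular arrangements. Deleting one sulfate-adding enzyme can abolish binding while leaving most such groups in place, as measuring the structures individually reveals.

The membrane dye DiI poses a similar problem. It can fill very thin cellular tubules poorly, possibly because it distributes unevenly among membranes, making them seem fewer and shorter than they are. In each case, samples rich in the overlooked form appear deficient.

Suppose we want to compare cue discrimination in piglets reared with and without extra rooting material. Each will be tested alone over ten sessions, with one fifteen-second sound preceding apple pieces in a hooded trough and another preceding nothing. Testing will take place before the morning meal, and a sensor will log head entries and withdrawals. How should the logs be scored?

The target again has several possible forms, and choosing one would hide the rest. Trough time would act like the selective probe, registering piglets that stand and wait while underrating those that check repeatedly or simply come sooner. If rearing affects these habits, the more restless group could be wrongly labelled poorer learners.

In rats, identical training produces all these styles, and the most sensitive measure varies across individuals, cohorts and stages of learning. The evidence comes from one laboratory, so check its relevance to piglets by seeing whether different measures separate the cues in different animals.

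Tabulate entries, percentage time and fifteen seconds minus first-entry latency for every trial. Unlike amounts of sugar structures, these have different units and cannot simply be summed. Z-score each within each piglet, pooling sounds and sessions, and fit a separate first principal component to each animal, oriented toward approach. Average the scores by cue and session, test whether the cue difference depends on rearing, and report the same analysis for all three raw measures.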